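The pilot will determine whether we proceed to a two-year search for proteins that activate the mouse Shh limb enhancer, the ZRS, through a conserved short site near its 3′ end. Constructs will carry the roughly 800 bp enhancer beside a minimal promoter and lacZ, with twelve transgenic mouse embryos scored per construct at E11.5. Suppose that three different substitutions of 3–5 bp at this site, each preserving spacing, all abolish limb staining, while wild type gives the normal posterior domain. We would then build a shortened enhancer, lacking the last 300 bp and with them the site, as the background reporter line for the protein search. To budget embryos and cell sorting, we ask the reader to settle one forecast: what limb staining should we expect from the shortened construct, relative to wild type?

The tempting forecast is a blank limb, since removing a site should be at least as damaging as mutating it. Integration effects are unlikely to explain the substitution results, given twelve embryos per construct and a working wild type. Spacing was preserved, and three different substitutions would hardly all create a new repressor site. The site is therefore very probably required in the full-length enhancer.

However, the substitutions leave the surrounding sequence in place, whereas the truncation removes nearly 300 additional bases. If the site supplies indispensable activation, both changes will silence the reporter. If it instead counteracts inhibition by neighbouring sequence, the substitutions will silence it, while the deletion removes the inhibition along with the need for the site. The pilot would look identical in both cases, so the forecast depends on what the remaining 500 bp can do.

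That fragment should retain much of the conserved core, including ETS and HOX inputs that help drive posterior limb expression. The ZRS also divides its work unevenly, with much of the spatial information in its 5′ portion and the 3′ portion contributing to action over the roughly one megabase separating it from Shh. A reporter beside a minimal promoter has no such distance to bridge. Losing other activating sites could weaken expression, but the retained sequence plausibly suffices, although local inhibition remains an inference.

The forecast is that the shortened construct will give posterior limb staining broadly like wild type, possibly weaker or in fewer embryos. Confidence is moderate, about two chances in three. It should be budgeted as an expressing construct, with twelve transgenic embryos scored in the pilot before any line is established or sorting is planned around it as background.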